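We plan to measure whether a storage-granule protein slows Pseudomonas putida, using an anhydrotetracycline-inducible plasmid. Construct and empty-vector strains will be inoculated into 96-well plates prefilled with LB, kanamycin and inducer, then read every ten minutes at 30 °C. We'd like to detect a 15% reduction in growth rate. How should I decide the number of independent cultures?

A sample-size calculation needs the difference you will actually see, and yours is measured from a baseline that receives its own intervention. A baseline that shifts the same way as the test group absorbs part of the signal. In worm embryos, for instance, the supposedly passive tracer dextran inexplicably builds up near the division spindle, so proteins normalised to it can lose their apparent enrichment.

If induction slows your empty-vector strain, a real 15% cost might appear much smaller. A carefully sized experiment could then report no effect.

In E. coli, anhydrotetracycline added at inoculation can slow cells carrying an empty tet-inducible vector without affecting plasmid-free cells. Inducing at OD600 0.5 can avoid this while still revealing inhibition. The evidence is narrow and the mechanism unknown, so for P. putida this is only a suspicion.

Settle it with a pilot. Induce three independent empty-vector cultures at inoculation and at cuvette-equivalent OD600 values of 0.1, 0.25 and 0.5, each beside a solvent-treated partner. Choose the earliest point that leaves growth unchanged, or lower the dose if none does, and confirm that your construct makes protein under those conditions. Then calculate your replicates from the variation between cultures on that schedule, keeping uninduced partners for both strains.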